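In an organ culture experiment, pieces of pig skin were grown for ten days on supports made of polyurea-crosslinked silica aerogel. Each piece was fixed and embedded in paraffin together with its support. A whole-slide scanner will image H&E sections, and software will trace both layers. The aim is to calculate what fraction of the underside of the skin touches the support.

The contact fraction is the length of skin touching aerogel divided by the total length of the underside. For a point to enter the numerator, both materials must reach the scanner, whereas the denominator needs only skin.

Both survive paraffin processing and sectioning at 5 µm. Once the wax dissolves, however, each relies on its hold on the glass. On Superfrost, silane or poly-L-lysine, tissue stays while the aerogel readily comes away early in staining. The numerator collapses, and the software reports poor contact beside a blank strip.

It follows that the correction belongs at mounting. Collect the sections on egg albumin-coated glass, which can retain aerogel through H&E and coverslipping. Albumin may glue down a stiff, porous slice that barely touches thinner coatings, although that explanation is untested.

The coating advice itself rests on little evidence. View a trial section and an unused support section before dewaxing and after coverslipping. Earlier loss points to cutting or transfer, and loss between the views points to adhesion. Calculate the fraction only where the support is retained, and recut the rest. Even perfect contact cannot establish growth into the nanometer-scale pores, which the scanner cannot resolve.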